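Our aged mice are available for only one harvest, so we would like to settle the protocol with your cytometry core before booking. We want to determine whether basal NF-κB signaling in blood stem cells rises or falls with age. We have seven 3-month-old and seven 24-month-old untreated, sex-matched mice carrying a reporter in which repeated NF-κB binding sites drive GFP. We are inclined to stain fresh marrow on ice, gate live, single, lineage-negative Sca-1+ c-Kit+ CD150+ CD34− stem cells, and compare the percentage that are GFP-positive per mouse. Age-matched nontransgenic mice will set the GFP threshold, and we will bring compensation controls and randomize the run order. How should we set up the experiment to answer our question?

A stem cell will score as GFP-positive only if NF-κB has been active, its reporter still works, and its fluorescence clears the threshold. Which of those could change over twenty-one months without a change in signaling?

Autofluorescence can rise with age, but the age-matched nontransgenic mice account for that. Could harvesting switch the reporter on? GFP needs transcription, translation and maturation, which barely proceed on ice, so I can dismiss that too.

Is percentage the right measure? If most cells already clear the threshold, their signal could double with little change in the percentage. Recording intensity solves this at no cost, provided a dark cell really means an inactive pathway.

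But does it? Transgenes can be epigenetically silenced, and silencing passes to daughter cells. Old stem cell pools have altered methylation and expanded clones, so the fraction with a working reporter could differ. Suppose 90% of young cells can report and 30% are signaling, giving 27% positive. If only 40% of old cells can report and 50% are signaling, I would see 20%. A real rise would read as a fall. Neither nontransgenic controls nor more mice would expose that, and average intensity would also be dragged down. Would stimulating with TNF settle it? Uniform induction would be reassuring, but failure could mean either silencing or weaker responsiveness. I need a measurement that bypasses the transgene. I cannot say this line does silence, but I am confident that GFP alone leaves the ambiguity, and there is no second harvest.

What should I conclude, then, if that independent measurement contradicts GFP? Disagreement need not mean that either assay failed. Basal activity could climb throughout the old population without ever producing detectable fluorescence. Meanwhile, cells activated strongly enough to glow may begin differentiating, gain CD34 and drop out of the population I am scoring. Whether age increases that loss is conjecture, but it offers another route to fewer green stem cells despite more signaling, with the transgene intact. Demanding agreement would let the less direct assay veto the better one.

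I would rest the answer on the cells' own pathway. Fix part of each mouse's cold marrow promptly, sort the same stem cell gate, and score the nuclear to cytoplasmic p65 ratio blind, comparing seven values per age. Reserve some unfixed sorted cells for NF-κB target transcripts as a cross-check. If both rise or both fall, I would report that direction with reasonable confidence, and present GFP percentage and intensity as secondary observations whichever way they go.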